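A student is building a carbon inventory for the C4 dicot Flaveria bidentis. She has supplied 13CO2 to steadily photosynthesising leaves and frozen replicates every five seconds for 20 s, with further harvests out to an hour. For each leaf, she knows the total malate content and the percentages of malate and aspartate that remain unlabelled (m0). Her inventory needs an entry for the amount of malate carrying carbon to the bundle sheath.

Suppose extraction mixes three kinds of malate: a photosynthetic fraction f, a slowly labelled fraction s, and an inert remainder. Let F and S be the m0 percentages of the first two. After natural abundance correction, the measured value is:

M = fF + sS + 100(1 − f − s).

Eventually F and S approach zero, so 100 − M approaches 100(f + s). The late plateau therefore sets only a ceiling on the photosynthetic share.

During the first 20 s, however, S stays near 100. Aspartate comes from the same oxaloacetate and is almost entirely active, so its m0, A, can replace F:

M ≈ 100(1 − f) + fA.

This is a straight line. Fit M against A across individual 0–20 s samples to obtain the intercept a. The active percentage is 100 − a, and the inventory entry is total malate × (100 − a)/100.

The substitution underestimates f if malate turns over more slowly than aspartate, and overestimates it if much aspartate is inactive. The three-pool model is unconfirmed, and the evidence, from grasses, is mixed. She should check that A falls in one phase towards zero and compare both estimates, since s may be small.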